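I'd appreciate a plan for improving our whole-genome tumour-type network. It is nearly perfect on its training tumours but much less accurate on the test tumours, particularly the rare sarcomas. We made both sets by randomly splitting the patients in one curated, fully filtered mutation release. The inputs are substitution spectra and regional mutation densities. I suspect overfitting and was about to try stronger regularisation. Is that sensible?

Both sets come from the same filtered release, so they share their calling and curation. One recurrent false substitution can explain most of an accuracy collapse when a model trained on curated mutations meets unfiltered calls. Your random split creates no such difference, so there is no reason to hunt for that artefact.

Go ahead and treat this as overfitting. Tune regularisation and early stopping by stratified cross-validation within the training patients. Examine recall for each type, and plot learning curves to see whether the sarcomas need more examples. Keep the test patients out of all tuning.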